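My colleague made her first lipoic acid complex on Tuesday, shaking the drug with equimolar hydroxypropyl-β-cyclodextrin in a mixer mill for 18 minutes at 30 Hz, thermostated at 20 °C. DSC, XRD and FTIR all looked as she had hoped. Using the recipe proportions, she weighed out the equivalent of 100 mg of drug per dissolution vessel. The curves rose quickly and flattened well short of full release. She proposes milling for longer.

Longer milling could make matters worse. Impact heating and shear can cost lipoic acid something like 40% despite the thermostat, while the powder still looks complexed. Her plateau may represent everything that was left.

She should first sonicate several fresh portions and an unmilled mixture in 1:1 methanol and water, filter, and assay by HPLC at 215 nm. She can then recalculate release against the intact drug actually added. If content remains poor after she extends the extraction and accounts for jar residue, I recommend spray-drying or freeze-drying instead.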